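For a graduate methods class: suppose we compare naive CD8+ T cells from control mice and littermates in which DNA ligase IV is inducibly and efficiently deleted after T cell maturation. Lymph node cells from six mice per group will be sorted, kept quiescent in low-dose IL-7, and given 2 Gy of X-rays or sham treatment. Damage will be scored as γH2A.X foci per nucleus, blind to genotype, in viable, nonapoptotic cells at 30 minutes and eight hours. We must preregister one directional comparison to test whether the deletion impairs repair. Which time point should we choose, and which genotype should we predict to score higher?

A dose of 2 Gy produces roughly 40 to 80 double-strand breaks per diploid nucleus, regardless of ligase status. Phosphorylation of H2A.X occurs upstream of ligation and peaks at around 30 minutes, so both genotypes should then have many foci. Some fast repair will already have occurred, but crowding in a small lymphocyte nucleus will tend to obscure that difference. The early count mainly reports damage induction and signalling.

By eight hours, normal cells should have rejoined most breaks, since the fast component takes tens of minutes and the slower one a few hours. Only a handful of foci should remain. Quiescent naive T cells have no sister chromatid for homologous recombination and depend heavily on ligase IV for end joining. Alternative end joining is slow and inefficient in G0, so it is unlikely to close the gap within eight hours. Unrepaired breaks should retain their foci, plausibly leaving several times the control count, a large effect for six mice per group.

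Apoptosis could interfere, because lymphocytes are radiosensitive and dying cells develop intense γH2A.X staining. Scoring viable, nonapoptotic cells removes that artefact. Preferential death of the most damaged cells could narrow the difference, but is unlikely to reverse it, as virtually every cell receives dozens of breaks and IL-7 supports survival. Replication-associated foci should be negligible in quiescent cells, and the shams will reveal any damage accumulated beforehand. Deletion after maturation avoids the failure of V(D)J recombination that would otherwise distort the population. Residual ligase protein could soften the phenotype, but with efficient deletion this is a modest concern and would not change its direction.

The comparison to preregister is therefore at eight hours, predicting more foci per nucleus in irradiated ligase IV-deleted cells than in irradiated controls, using sham-subtracted means with the mouse as the unit. There is little risk that this is the wrong time or direction, and the experiment can proceed as planned.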